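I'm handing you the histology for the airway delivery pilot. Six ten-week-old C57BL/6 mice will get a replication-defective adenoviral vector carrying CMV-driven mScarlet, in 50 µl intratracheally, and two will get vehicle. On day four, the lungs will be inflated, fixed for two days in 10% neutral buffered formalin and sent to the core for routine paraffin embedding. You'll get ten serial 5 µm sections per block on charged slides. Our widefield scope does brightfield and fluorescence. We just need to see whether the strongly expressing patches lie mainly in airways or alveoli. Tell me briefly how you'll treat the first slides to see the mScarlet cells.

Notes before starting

The main unknown is how much mScarlet will still fluoresce when the slides reach me. Two days of formalin will hold the protein in place, but alcohol, xylene and hot wax could denature much of it. That pulls me towards an antibody stain, although what matters is how much signal remains in the brightest cells. Four days of adenoviral CMV expression could plausibly give ten million molecules or more in a cell of about a picolitre, which is tens of micromolar. If only a few percent survive, I still have something near micromolar, which a camera should detect in a 5 µm section. Losing the weak expressers would not affect this pilot.

Background could eat into that margin, since fixed red cells, elastin and macrophages all glow. It is generally milder in the red channel than the green, though, and the two vehicle lungs will show me its level. Patches of filled epithelial cells should look quite different from fibres and blood.

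Geometry might skew the answer. An airway cell fills the section's depth, whereas type I cytoplasm is a fraction of a micron thick, so a marginal signal would favour airways. Type II cells and type I cell bodies are bulky enough to show, so this only worries me if everything is faint. Sampling is also limited, because ten serial sections span just 50 µm, but one broad plane from each of six mice should reveal a predominant pattern. Looking at one slide per block costs an afternoon and leaves nine.

I'll dewax one slide per mouse in xylene, rehydrate to PBS, counterstain with DAPI and mount in aqueous medium, without heat retrieval or antibody. Then I'll image native red fluorescence, using identical exposures for vector and vehicle lungs. I think this is more likely than not to suffice, though labs report mixed results on whether fluorescent proteins stay visible after paraffin embedding. If patches are absent or barely above vehicle, I'll stain the adjacent sections with an anti-RFP antibody that recognises mScarlet before saying anything about delivery.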